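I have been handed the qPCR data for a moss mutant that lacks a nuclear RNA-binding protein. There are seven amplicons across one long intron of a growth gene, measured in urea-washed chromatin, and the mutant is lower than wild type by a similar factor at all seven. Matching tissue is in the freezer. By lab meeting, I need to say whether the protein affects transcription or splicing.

The natural first move is to blame initiation. But retained, slowly degraded lariats could fill in the 3' end and conceal faster splicing, and I can't assume mammalian-style rapid clearance in moss. I'll tile total RNA and examine calibrated wild type first. If it falls along the intron, degradation outruns elongation, and a rising mutant/wild-type ratio there means slower splicing. Then I'll fit both fractions as initiation × (remaining intron length/elongation speed + splicing time + retained fraction × position/degradation speed), constraining elongation separately and fixing retention at 1 for total RNA.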